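A transport assay is meant to tell you how well cells move protein to their surface. Deplete the export protein SEC23A, and cells carrying little cargo hardly slow down, while heavily loaded ones clearly do. A related protein can probably manage light traffic alone.

Now take fluorescent calcium sensors. Two variants may perform similarly in a simple buffer and very differently in cells, where magnesium raises their background glow unequally. In both cases, an undemanding test conceals a real weakness.

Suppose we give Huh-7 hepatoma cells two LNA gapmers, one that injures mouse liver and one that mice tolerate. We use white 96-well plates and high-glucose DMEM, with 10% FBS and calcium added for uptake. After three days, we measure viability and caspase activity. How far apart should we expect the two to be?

Notice that these cells have two ways to make ATP, and losing one costs little while the other suffices. Glycolysis resembles the spare export protein, and the medium is our forgiving buffer. Since gapmer toxicity probably involves mitochondria, expect a narrow gap that could make both oligos look acceptable.

Unlike the sensor chemist, we fix this by taking something away. A hepatotoxic gapmer that does little in glucose can cause clear death and caspase activation in galactose. So use glucose-free DMEM with 10 mM galactose, 10% FBS and 9 mM added CaCl₂. Dose up to 2–3 µM, sample from two to five days, and divide each signal by that of oligo-free cells in the same medium.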